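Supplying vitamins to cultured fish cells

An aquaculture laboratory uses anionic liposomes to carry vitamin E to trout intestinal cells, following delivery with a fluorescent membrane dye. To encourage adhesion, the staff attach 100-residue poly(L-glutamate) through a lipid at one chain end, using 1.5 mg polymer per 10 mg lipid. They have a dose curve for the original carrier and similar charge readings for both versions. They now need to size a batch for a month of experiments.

The old dose curve cannot safely set the batch size. At this loading, a polymer intended as an adhesive may form a water-rich barrier between the carrier and the cell, which charge readings would not reveal.

Attachment matters greatly. Dense terminal anchoring of poly(L-glutamate) can make association about ten times weaker, while deposition over poly(L-arginine) can make it about ten times stronger. Polymer and cell type also matter, for hyaluronan on a lipid anchor can favour uptake in liver cancer cells with abundant CD44. The tenfold values have support in only one ovarian cancer line, so trout cells need a direct check.

1. Apply the original carrier at its normal dose and the modified carrier at 1, 3, 10 and 20 times that amount.
2. Wash, subtract autofluorescence, and correct for particle brightness.
3. Within the linear range, divide modified signal per dose by original signal per dose to obtain r.
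4. Scale the batch by roughly 1/r, once that dose shows acceptable signal, viability and wash background.

If association levels off too low, use uncoated or layered carriers. The dye reports bound and internalized particles together, so confirm vitamin delivery separately.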